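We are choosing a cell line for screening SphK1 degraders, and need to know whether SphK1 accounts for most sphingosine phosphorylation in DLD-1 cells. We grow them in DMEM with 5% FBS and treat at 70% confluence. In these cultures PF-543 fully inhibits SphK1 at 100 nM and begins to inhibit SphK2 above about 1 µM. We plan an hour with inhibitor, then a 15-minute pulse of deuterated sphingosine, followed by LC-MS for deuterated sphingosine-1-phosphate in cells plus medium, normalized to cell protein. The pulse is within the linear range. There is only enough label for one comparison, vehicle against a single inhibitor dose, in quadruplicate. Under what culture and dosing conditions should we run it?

With only one comparison available, the inhibitor has to silence SphK1 while sparing SphK2. In these cultures the first happens by 100 nM and the second starts to fail above about 1 µM, which leaves a tenfold window.

Well below 100 nM, surviving SphK1 activity would be mistaken for SphK2. Well above 1 µM, inhibition of SphK2 would be credited to SphK1. Between them the response should be nearly flat. PF-543 competes with sphingosine, so the pulse could push the required dose upward, which argues against sitting at the lower edge. A dose of 300 nM leaves roughly threefold room on either side.

Removing serum might improve label uptake, but it would also alter free inhibitor, free sphingosine and the signalling that regulates SphK1. More serum would shift binding the other way. The window was established in 5% FBS, and the screen will presumably run there too. Much sparser or fully confluent cells could likewise have a different enzyme balance, so 70% is the relevant state.

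An hour should be ample for a permeable inhibitor to equilibrate, while leaving little time for compensatory expression. A much longer pulse would approach a balance between synthesis and breakdown, but 15 minutes is known to be linear. Collecting medium with the cells covers export, and measuring deuterated product excludes the existing pool. Blocking SphK1 could divert some substrate to SphK2, though over a short pulse I expect that to understate the SphK1 share only modestly.

I would run the experiment in the usual DMEM with 5% FBS at 70% confluence, comparing 300 nM PF-543 with matched vehicle for one hour before the planned pulse. The one precaution is to add the label without changing the medium, so that inhibitor stays present throughout. A fall of clearly more than half would indicate that SphK1 accounts for most of the phosphorylation. I am confident that these conditions suit the question.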